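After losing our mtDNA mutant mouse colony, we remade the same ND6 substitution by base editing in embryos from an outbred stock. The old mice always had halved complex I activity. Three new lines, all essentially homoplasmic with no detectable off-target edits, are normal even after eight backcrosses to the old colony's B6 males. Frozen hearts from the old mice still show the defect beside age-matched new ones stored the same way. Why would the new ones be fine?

My best bet is that the old mice carried something else in their mtDNA. Backcrossing to B6 males replaced over 99% of the nuclear genome, but your new lines still have the mitochondrial genome of their outbred founder mothers. You have recreated the substitution on a different haplotype, and further backcrossing won't change that.

The old mtDNA may have held a second mutation that caused the defect, alone or together with the ND6 change. That is particularly plausible if the model came from a cell line or a mutator mouse, where passenger mutations travel with the selected one. Alternatively, the outbred haplotype may carry a variant that buffers the substitution, which all three lines could share. A nuclear cause is less likely given the males you used, and the matched hearts argue against assay drift or storage.

Sequence the entire mtDNA from several old hearts, all three new lines and the old colony's controls. Use long-range PCR and deep sequencing to catch heteroplasmy and deletions while limiting nuclear pseudogene reads. Compare the genomes directly, since your off-target check may have ignored variants already present in the donors. Confirm that the ND6 change really is identical, then look first at the complex I genes and tRNAs. Don't dismiss a difference because healthy mice carry it, as a variant that is harmless alone could still decide whether your substitution does damage.

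If the old mtDNA has a plausible extra variant, make it alone and with the ND6 substitution, provided it is editable. Doing this in mouse cells first will save months. If the old mtDNA is otherwise ordinary B6, suspect buffering and repeat your edit in B6 embryos. If it matches another strain, use that strain's females. Either way, sequence your actual egg donors to confirm the match before editing. Return of the defect would show that haplotype matters. Compare rotenone-sensitive activity, normalised to citrate synthase, against unedited controls of the same haplotype.

Meanwhile, conserve those hearts and ask whether anyone has old embryos, maternal-line females or viable cells. Cells could donate the original mtDNA to cybrids, testing whether the defect travels with it, and embryos or females could restore the colony. Frozen sperm won't bring that mtDNA back.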